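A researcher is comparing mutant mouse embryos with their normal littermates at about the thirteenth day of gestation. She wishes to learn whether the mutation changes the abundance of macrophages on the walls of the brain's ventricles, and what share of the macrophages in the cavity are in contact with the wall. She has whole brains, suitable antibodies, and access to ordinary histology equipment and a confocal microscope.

**Question 1. Why would conventional sections mislead her?**

In life, most of these macrophages cling to the ventricular surface without any tissue around them. Mounting cryosections on slides does not secure them. They detach and accumulate on the glass, so surface density reads too low and too many seem to be floating. Uncovered free-floating tissue loses cells heavily in some places and hardly at all in others, which rules out a common correction factor. She cannot assume that leaving the head intact prevents the loss.

**Question 2. How should she obtain her counts, and which step is decisive?**

She should embed each fixed brain in agarose with the ventricles still closed and prepare vibratome slices around 500 µm thick. The decisive step is to embed every slice again, since slicing has laid the lumen open. Keeping prior washes and transfers to a minimum, she gently drops agarose on the slice, applies a coverslip, waits for gelling and removes the coverslip. She then stains the enclosed slice for CD206 and ZO-1, adding Iba1 if there is no reporter. A pilot can start from 4% paraformaldehyde, 2–3% low-melting agarose near 37°C, and one to three days in antibody.

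From confocal stacks taken away from the cut faces, she reports attached cells per surface area, cells inside the wall per volume, and unattached luminal cells as a separate tally.

**Question 3. What must she verify before believing a difference?**

Stages must match closely, because surface density falls steeply between days 12.5 and 13.5. A plot of signal against depth should show even labeling wherever she counts. Denuded patches, aggregates or cells on the glass warn of displacement. The method rests on sparse evidence from one laboratory, and both Iba1-based counts and a mutation that might affect adhesion need their own checks. Ideally she would image reporter-positive slices of each genotype before and after staining, or compare superficial regions with two-photon imaging in vivo.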